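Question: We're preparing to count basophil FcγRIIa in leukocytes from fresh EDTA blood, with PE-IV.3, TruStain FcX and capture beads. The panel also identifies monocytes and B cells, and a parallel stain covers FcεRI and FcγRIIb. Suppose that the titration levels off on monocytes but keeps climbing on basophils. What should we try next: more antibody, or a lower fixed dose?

Best answer: You'd be seeking a plateau on a cell with two similar proteins available. When an antibody binds one strongly and the other weakly, the curve can go on rising after the first is full, particularly if the second is plentiful.

That would fit IV.3 spilling onto FcγRIIb, which dominates on basophils but is minor on monocytes. More antibody would then overcount IIa further, while a dose below saturation would miss some. Extra Fc block wouldn't fix it, because the binding is through the antigen-recognition site.

Keep the TruStain, and repeat the titration with IIb covered. With cells on ice in azide buffer, add unlabeled 2B6 at 10 µg/mL, using the aglycosylated N297Q variant. Wait about 15 minutes and add IV.3 on top. Other groups have had varying results, so confirm the explanation against unblocked tubes. B cell staining should nearly vanish, monocytes should barely move, and the basophil curve should flatten. Increase 2B6 if B cells remain positive. Then choose an IV.3 dose that saturates both cells and beads, and retain 2B6 in every IIa measurement tube thereafter.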